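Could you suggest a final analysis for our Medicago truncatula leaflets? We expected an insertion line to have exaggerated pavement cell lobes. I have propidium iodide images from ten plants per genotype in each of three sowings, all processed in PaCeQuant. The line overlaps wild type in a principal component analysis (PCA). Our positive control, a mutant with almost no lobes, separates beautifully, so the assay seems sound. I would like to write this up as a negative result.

Your control has fewer lobes, whereas your prediction is for more. Automated segmentation can handle simple cells well while missing or splitting large, convoluted ones. A more-lobed line would then be represented by its most ordinary cells, and any test on that table would share the error. The evidence is thin and comes from Arabidopsis, so check your own images as follows.

1. Lay the detected outlines over the raw images. Tally the complete, in-focus cells that were missed or split in each genotype, noting their size and shape.
2. Build an independent sample, which is the decisive step. Have a colleague code the filenames, draw a diagonal on each field, and outline in ImageJ every complete, in-focus cell it touches. Aim for 60 to 100 or more cells per genotype in each sowing, spread over all ten plants.
3. Record area, circularity (4π × area / perimeter²) and solidity (area / convex hull area). Stronger lobing generally lowers both ratios.
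4. Plot the two methods' distributions for each genotype, watching the large-area and low-circularity tails. A diagonal catches big cells more often, so also compare the traced cells PaCeQuant found with those it missed. Different values for the very same cell indicate an outlining difference.
5. Estimate the difference from wild type with each method, using plants as replicates and accounting for sowing. If detection depends on shape or the answers diverge, report the traced measurements. Avoid a fixed correction factor, because the distortion need not be linear. If nearly all cells were outlined correctly and the methods agree throughout, keep the automated results.
6. Present automated lobe counts, lobe widths and PCA as descriptions of the detected cells only.

You have a negative result if the independent sample's confidence interval excludes a biologically meaningful change. Until then the question is open. PCA can hide modest shifts by itself, and the overlap is no evidence of extra lobing either.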